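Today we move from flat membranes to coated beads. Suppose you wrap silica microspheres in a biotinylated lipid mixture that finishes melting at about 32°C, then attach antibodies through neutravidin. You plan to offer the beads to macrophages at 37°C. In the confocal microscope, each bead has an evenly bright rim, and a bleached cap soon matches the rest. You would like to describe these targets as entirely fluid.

That melting temperature belongs to bare lipid. This close to it, neutravidin binding can apparently produce gel islands too small to see, while antibodies still circulate between them. So make a flat silica replica and examine it by atomic force microscopy at 37°C, both before adding protein and an hour afterwards. Look for new submicron patches. Then time recovery against equally sized, equally loaded beads bearing fully fluid DMPC. Consistently slower recovery points to obstacles. The evidence comes from one lipid pair on flat supports, so your beads need that comparison.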